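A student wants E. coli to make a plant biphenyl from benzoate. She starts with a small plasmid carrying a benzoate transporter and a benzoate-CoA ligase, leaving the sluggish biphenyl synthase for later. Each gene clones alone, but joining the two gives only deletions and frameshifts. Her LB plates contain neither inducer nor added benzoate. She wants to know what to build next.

**Why might the uninduced pair be harmful?**

Promoters leak, and yeast extract can supply traces of benzoate derivatives. The pair probably traps the small CoA pool in thioesters that E. coli cannot use.

**What should she build?**

She should assemble all three genes on one plasmid in one step. The synthase releases CoA, so this larger construct may clone more readily.

**Can a sluggish enzyme be enough?**

Yes, because it only has to match a trace flux. The mechanism is inferred, and comparing clone recovery on defined and rich media would help test it.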